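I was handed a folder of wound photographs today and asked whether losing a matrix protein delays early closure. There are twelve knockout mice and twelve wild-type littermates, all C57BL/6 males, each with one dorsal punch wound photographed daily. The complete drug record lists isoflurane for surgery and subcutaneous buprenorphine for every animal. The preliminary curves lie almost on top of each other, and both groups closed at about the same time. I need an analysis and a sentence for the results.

The drug record contains only a general anaesthetic and a systemic analgesic. I looked because bupivacaine injected at a wound can slow early closure for days and remove the wild type's advantage, even when every mouse gets it and closure day is unchanged. Evidence for that is narrow and varies between labs, so had it been used, I would have checked by repeating the comparison with saline alongside it. These mice received no local anaesthetic. That concern does not apply, and I can analyse the experiment as it stands.

1. I will trace the wounds blind to genotype, calibrating each photograph against its scale.
2. I will divide each area by that wound's day 0 area to get f(t).
3. For each mouse, I will calculate area under the curve by adding [f(t) + f(t+1)]/2 over daily intervals. Days 0–5 get their own total, since wounds that start slowly can still finish on time.
4. I will estimate the knockout mean minus the wild-type mean for that early total, with a Welch 95% confidence interval. My sample size is twelve mice per group, however many photographs there are.
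5. I will report the full curve and closure day as secondary outcomes.
6. I will compare the interval with the smallest delay we would care about, agreed before unblinding. If it includes that delay, the experiment is too imprecise to exclude it.

I should also confirm that wild-type skin expresses the protein in this strain, and I would want another background tested before generalising.

If the interval is narrow and includes zero, I will write: "No difference in early closure was detected between knockout and wild-type C57BL/6 males." The estimate and interval will go beside it, and both drugs will go in the methods as usual.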